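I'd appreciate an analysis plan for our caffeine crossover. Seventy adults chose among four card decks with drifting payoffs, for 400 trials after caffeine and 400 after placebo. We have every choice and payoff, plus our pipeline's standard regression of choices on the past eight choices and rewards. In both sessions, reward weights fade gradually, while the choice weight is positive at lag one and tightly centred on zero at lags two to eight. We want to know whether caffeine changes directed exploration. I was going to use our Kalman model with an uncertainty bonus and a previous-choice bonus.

Your intended model suits these data. It gets into trouble when people repeat choices from several trials back independently of reward. That repetition favours well-known decks and is mistaken for uncertainty avoidance, so a drug that weakens it can obscure a drop in exploration. One then needs a decaying trace of past choices. Your regression has already looked for that longer repetition, and it stops at lag one under both caffeine and placebo. The previous-choice bonus covers it, so proceed as usual.

1. Run the Kalman filter through each session from fresh priors. Update the selected deck's mean and variance from its payoff, and let every deck's variance grow with the drift between trials. Save the mean μ and standard deviation σ held before each choice.

2. Set C_i to 1 if deck i was picked on the preceding trial, and to 0 otherwise. All four values are 0 on a session's first trial.

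3. Model choices as P(i) ∝ exp[β(μ_i + φσ_i + ρC_i)]. Here β measures choice consistency, φ measures directed exploration and ρ measures the pull of the last deck.

4. Fit both sessions in one hierarchical model. Give each person a placebo value and a caffeine shift for all three parameters, drawn from group distributions. Keep the shift on ρ, since caffeine could still change immediate repetition.

5. Inspect convergence, then simulate datasets with your trial numbers and payoff schedules and refit them. Known shifts should come back in the correct parameters, and a shift in ρ alone should leave φ unchanged.

6. Run your ordinary predictive checks. Simulated players should reproduce the observed switch rates, earnings and regression weights in each condition.

7. Report the group caffeine shift in φ with its 95% interval, along with the shifts in β and ρ. State that φ is expressed per unit of Kalman standard deviation.

In your methods section, cite the lagged regression as the reason for modelling repetition over a single trial.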